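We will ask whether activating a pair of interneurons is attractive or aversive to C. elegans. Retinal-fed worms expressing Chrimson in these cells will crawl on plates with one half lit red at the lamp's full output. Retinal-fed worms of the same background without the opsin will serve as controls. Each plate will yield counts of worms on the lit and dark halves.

Preference will be measured at several intensities, including dim ones, because full output alone can describe only full output. In two types of fly mushroom body output neuron, activation switches between avoidance and attraction as light brightens, relative to controls. Whether worm neurons do this is unknown, so our series will check.

We will start from a series workable in flies, 1, 5, 10, 20 and 50% of maximum, and retain our planned full setting. Percentages do not carry between rigs, so we will record irradiance at the agar, pulse pattern and duration. Control plates will run at every level. We will also check crawling, since worms that cannot move properly give invalid choice scores.

Each plate's index will be (lit − dark)/(lit + dark). The effect at each level will be the Chrimson mean minus the control mean. Any claim that levels differ will require a genotype-by-intensity interaction, and an isolated effect will be repeated in fresh worms. If nothing appears anywhere, we will verify opsin function.

We will report every level and assign valence only for the intensities that support it.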